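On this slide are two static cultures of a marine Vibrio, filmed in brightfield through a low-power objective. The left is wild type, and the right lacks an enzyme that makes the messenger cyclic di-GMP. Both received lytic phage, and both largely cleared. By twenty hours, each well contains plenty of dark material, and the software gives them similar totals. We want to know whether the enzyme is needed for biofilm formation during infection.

Those totals cannot tell us yet. When a culture lyses, cells short of matrix can pile into broad masses that wild type does not form. The software credits these as biofilm, so even a severe defect can disappear.

To find out, film a third strain that cannot synthesize matrix at all, with phage and without. Anything it produces shows you what should not count. Segment all the movies identically, and compare its objects with wild-type colonies at each stage. You are used to throwing away specks, but here you may need to throw away the giants. Set a maximum area above the mature colonies and below those masses, enforce it in every well, and total the inverted intensity that is left. Report the masses on their own.

In new wells, the infected control should fall to roughly zero without the loss of real colonies. Vary the cutoff a little, and back up the answer with a matrix reporter, because this rule has been tested very narrowly. Where size cannot separate the structures, use a matrix label.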